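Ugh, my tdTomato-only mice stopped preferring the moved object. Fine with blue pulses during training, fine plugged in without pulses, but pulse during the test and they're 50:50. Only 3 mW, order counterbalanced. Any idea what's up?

My bet is that they can see the pulses. Blue light leaking from the ferrule or glowing through the cement is conspicuous at 3 mW, especially in a dim room. It could distract them or obscure the wall cues just when they need to notice the move, whereas training pulses are over before you score anything. Your plugged-in condition clears the tether.

Connect a mouse, darken the room and look. Cover the junction with black heat-shrink, paint any glowing cement black and use an opaque patch cord. Some light can also reach the retina through the brain, so add a diffuse blue masking LED above the arena, pulsing at the same frequency through habituation, training and test.

A close second is that flashing which first appears at test makes the arena seem new, so both objects get investigated afresh. Give them two or three ten-minute sessions with pulses in the empty arena beforehand. Your existing videos should help separate these: less object exploration, with freezing or extra rearing, suggests distraction, whereas plenty of evenly split exploration suggests a context change. Score the first two minutes separately, since the preference fades quickly.

Heating is less likely with short pulses at that power, but becomes plausible with a high duty cycle over several minutes. Measure the output through a spare implant and, if your opsin allows, try 1 to 2 mW with 5 ms pulses.

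None of these fixes is guaranteed, so for the next run, use fresh objects and compare pulses blocked at the ferrule, with the external glow preserved, against fully shielded pulses into the brain. Failure with blocked light means the flashes are enough. Failure only with delivered light points to internal scatter or heat, and masking should rescue only the former. If it persists, pulse only while they're near either object, using identical zones. Failing that, stimulate during training to test encoding, or probe retrieval with rewarded T-maze alternation, though that measures a somewhat different kind of memory.

Hold off interpreting your opsin mice until these controls are clearly above chance with test pulses on. At 50:50 there is no preference to abolish, so the assay shows neither impaired nor spared retrieval. Calculate group sizes from that same condition, since halving the controls' margin above chance roughly quadruples the mice you need.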